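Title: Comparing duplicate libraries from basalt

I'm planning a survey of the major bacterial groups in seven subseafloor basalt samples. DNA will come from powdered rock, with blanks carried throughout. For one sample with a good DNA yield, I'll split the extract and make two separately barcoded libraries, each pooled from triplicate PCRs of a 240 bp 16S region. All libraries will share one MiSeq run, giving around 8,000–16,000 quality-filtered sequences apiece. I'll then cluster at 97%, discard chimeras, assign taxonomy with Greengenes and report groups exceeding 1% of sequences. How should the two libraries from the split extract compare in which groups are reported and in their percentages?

If this survey gave a wrong answer despite clean blanks, one candidate would be reading too few sequences to capture the main groups. At 8,000 sequences, however, a group at 1% contributes about 80 reads, with a counting error of about nine. It would essentially never go undetected. Depth would become troublesome at several hundred reads, or for much rarer organisms than those being reported.

A second candidate is chance amplification from very few template molecules, a real possibility with basalt. It would matter if a 1% group entered the PCRs as only a handful of copies. Choosing a high-yield extract and pooling three reactions makes that unlikely for this pair, although the poorer samples could be noisier.

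Finally, uneven lysis or primer mismatches could distort the community without affecting the blanks. Such biases can be substantial, but both libraries share the extract, target region and analysis, so they would shift together. This limits accuracy without creating disagreement.

The two libraries should therefore report essentially the same major groups at closely similar percentages. Counting error alone would produce differences of up to roughly 0.3 percentage points for a group at 1%, and 1.3 points for one at 20%, with PCR adding somewhat more. Groups near the 1% cutoff may appear on only one list, and similarly abundant groups may swap ranks. This agreement would demonstrate repeatable library preparation and sequencing for that extract.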